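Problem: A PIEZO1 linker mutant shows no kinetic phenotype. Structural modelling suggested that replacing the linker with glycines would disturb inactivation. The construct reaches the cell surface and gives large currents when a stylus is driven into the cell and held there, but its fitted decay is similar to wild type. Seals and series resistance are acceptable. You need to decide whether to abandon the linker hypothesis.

Most people first record more cells, which only makes a biased estimate more precise. The cell slackens under the stationary stylus, and channels probably deactivate as the load eases. This can conceal a major loss of inactivation. Change the stimulus to pressure clamp, and do so for any other mutants you have shelved as normal.

1. Zero the membrane potential with high-potassium bath solution, form a cell-attached seal and set the patch to −60 mV.
2. Step the suction for 500 ms at a time, advancing by 5 mmHg to roughly −80 mmHg. Give +5 mmHg for one second beforehand. Full recovery may need ten seconds.
3. Look for altered sensitivity by fitting normalised peaks to I/Imax = 1/(1 + exp((P50 − P)/k)), with suction magnitude P, midpoint P50 and slope factor k.
4. Pick three pressures near the plateau, commonly −50 to −60 mmHg, and average their ratios of peak to end-of-step current. Test this statistically against wild type recorded alongside. Expect around 5 normally and nearer 2 with impairment.
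5. Rule out patch adaptation. Record a −60 mmHg response, let the patch recover, then record another directly after 500 ms at −20 mmHg. Divide the latter peak by the former. Wild type loses roughly half, whereas a poorly inactivating channel keeps most of its response.
6. Run six-pulse trains at −60 mmHg, with 250 ms pulses and a different gap for each train, from 50 to 1000 ms. Wild-type peaks dwindle. Steady ones mean weak inactivation or very quick recovery.

Abandon the hypothesis only if decay under suction and availability are both normal. State which stimulus you used, because the two may gate the channel differently. The relaxation explanation is indirect and findings vary between groups, so verify the effect on your rig by giving both stimuli to a mutant with a documented defect.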